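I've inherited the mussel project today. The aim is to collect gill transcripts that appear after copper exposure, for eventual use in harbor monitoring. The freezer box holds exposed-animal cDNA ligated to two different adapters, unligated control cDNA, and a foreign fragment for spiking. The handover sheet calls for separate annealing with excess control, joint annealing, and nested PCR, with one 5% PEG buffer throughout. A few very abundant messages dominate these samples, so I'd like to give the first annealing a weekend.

What would a weekend leave for the joint step? The single strands would be better normalized, but so depleted that annealing would be practically over. I still need them to build duplexes with both adapters. In the same buffer I could end up with nothing amplifiable, and topping up the control cDNA adds no tagged strands. So the longer wait commits me to more PEG, to lift their effective concentration.

I'll denature 10 ng of each ligated sample with 600 ng of control in 5 µl under oil, then leave them for 45 hours at 68 °C. After pooling, with no remelting, I need 15% PEG. Using 55% stock, that means 10 × (15 − 5)/(55 − 15) = 2.5 µl. Another 24 hours follows, then dilution, fill-in and PCR.

The rough 18-hour limit for unchanged buffer comes from mammalian material, so I'll try 8, 18 and 45 hours, with and without the addition. I'll look for product first, then check by qPCR that an adapter-ligated spike rises while shared messages flatten without disappearing.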